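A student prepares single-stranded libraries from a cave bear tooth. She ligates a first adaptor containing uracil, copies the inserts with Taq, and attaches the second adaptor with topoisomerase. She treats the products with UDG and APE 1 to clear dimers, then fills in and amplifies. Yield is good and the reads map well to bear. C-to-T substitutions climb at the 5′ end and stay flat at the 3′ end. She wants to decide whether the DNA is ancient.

**1. Does the flat end count against authenticity?**

She should suspect her preparation first. Single-stranded libraries should show C-to-T at both ends, but this digestion can remove the 3′ rise while sparing the 5′ rise, yield and mapping rate. The asymmetry is unexplained.

**2. Why did copying not guarantee protection?**

The second adaptor joins the original strand, whose deaminated cytosines are targets for UDG. The copy becomes a complete library molecule only during fill-in, after the enzymes have acted.

**3. How can she settle the question?**

She should remake a library from the same extract without either enzyme, using a short, HPLC-purified, 5′-phosphorylated adaptor with an abasic dSpacer where the uracil was. After both ligations and purification, she should fill in at 72°C for five minutes before denaturing and amplify with a uracil-tolerant polymerase. A blank and input dilutions will reveal dimers, which dSpacer suppresses less effectively at very low input. Support for this explanation is still thin, so shallow sequencing is her test: a restored 3′ rise implicates the preparation.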